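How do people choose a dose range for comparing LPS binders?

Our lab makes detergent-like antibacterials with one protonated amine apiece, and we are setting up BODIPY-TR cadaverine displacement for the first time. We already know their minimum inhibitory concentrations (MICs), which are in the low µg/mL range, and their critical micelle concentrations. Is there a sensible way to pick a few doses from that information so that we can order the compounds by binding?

Start from each MIC and halve it three times to get four doses. That may sound low, but these molecules can give substantial displacement at a quarter of the MIC. From roughly twice the MIC, fluorescence can decrease, making a good binder look poor.

The suspected cause is self-quenching of the probe inside micelles containing both compound and LPS. Staying under the pure compound's critical micelle concentration therefore won't guarantee safety, and neither will clear wells or a clean LPS-free control.

This is a rule of thumb with little data behind it, so check one compound up to three or four times its MIC in your complete assay mixture. Go lower if it peaks early, or continue in twofold steps if it is still weak and rising.

For each well, divide the increase over LPS plus probe by the increase from excess colistin, then multiply by 100. Order the compounds at equal molarity where their curves ascend. Report declines beyond replicate scatter without fitting them, and never treat the highest point as saturation.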